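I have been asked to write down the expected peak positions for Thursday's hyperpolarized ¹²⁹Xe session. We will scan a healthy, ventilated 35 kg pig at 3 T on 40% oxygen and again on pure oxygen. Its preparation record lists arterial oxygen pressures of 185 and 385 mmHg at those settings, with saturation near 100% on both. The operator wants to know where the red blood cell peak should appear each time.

My first instinct is to enter one number twice, since the hemoglobin is already full. But that reasoning comes from human blood, whose shift rises with saturation. In pigs the shift falls with oxygenation, apparently even beyond saturation, so I need pressure as my input.

Using shift ≈ 208.8 − 0.01 × (PaO₂ − 180), I get roughly 208.8 and 206.8 ppm. The membrane peak should remain near 197 ppm. This rule rests on little evidence, so I will request a blood gas before each scan and check that the gap between the peaks really narrows.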